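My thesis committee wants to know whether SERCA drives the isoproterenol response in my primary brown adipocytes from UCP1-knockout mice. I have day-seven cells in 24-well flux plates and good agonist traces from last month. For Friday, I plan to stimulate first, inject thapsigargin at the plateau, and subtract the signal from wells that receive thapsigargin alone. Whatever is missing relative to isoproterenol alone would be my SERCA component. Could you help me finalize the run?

Change the subtraction before Friday. Thapsigargin alone can raise oxygen consumption, yet add nothing in stimulated cells. Your calculation assumes the two effects stack, so it would deduct that rise anyway and label the deficit a SERCA component. Giving the drug last does not remove the assumption.

Instead, collect three levels from every well in this order.

First, record a steady untreated rate, B, in glucose-containing medium with 2% fatty-acid-free albumin. This is your reference.

Second, use port A for 5 μM thapsigargin or vehicle. Take a reading every six minutes for roughly an hour, and call the resulting level D.

Third, add 100 nM isoproterenol and keep measuring until you have passed the peak, P. End with oligomycin, which shows whether the response is tied to ATP synthesis, and then antimycin A.

Show the committee the complete traces, along with the drug's own effect (D − B), the agonist step (P − D), and the overall rise (P − B). The number they want comes from the group means:

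Sensitive fraction = 1 − (P − B)thapsigargin / (P − B)vehicle.

A smaller agonist step with an intact overall rise means that the starting point moved, and gives no evidence of dependence. A smaller overall rise makes dependence credible once you have ruled out cell damage.

Reserve some wells for combined ATGL and HSL inhibition, which should eliminate most of the response and demonstrate that you can detect a loss. Give others FCCP, since peaks may match simply because the cells cannot respire faster. Compensation and binding of thapsigargin to albumin could also hide an effect, so follow up with SERCA2 knockdown and calcium chelation using 20 μM BAPTA-AM.

I would anticipate a fraction close to zero in your cells. Support for that prediction is modest, so let these checks decide, and do not extend the answer to beige fat or muscle.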